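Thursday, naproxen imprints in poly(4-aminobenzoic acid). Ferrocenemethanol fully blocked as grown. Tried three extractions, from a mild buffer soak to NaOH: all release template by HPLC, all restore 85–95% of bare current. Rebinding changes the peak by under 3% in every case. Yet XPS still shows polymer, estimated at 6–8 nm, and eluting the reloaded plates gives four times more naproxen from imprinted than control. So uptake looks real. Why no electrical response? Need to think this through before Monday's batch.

My best bet is that ferrocenemethanol is the wrong reporter. Binding only lowers the current if the emptied film still hinders the marker, and blocking as grown doesn't predict that. This marker is neutral and fast, so it probably barely notices a porous 6–8 nm film, loaded or empty. Ferricyanide should stay hindered, probably because the carboxylates repel it and it needs a closer approach to transfer electrons. Its smaller peak is what I want, though I need to confirm it works on this polymer.

Second possibility: extraction washes out oligomers and leaves the film too leaky to gate. Closely spaced pinholes give nearly bare current because their diffusion layers overlap, and XPS thickness doesn't establish continuity. Third, naproxen may be leaving in the marker solution before I scan.

Tomorrow I can separate these on existing plates. First, I'll compare bare, extracted, reloaded and control plates in 5 mM ferri/ferrocyanide with 0.1 M KCl, by CV, DPV and impedance, buffered at pH 7.4 to fix the film's charge. An extracted peak well below bare, with an imprint-specific drop or rise in charge-transfer resistance on reloading, means I change the readout. Nearly bare resistance throughout means leaks. If the control film also opens on washing, template removal isn't what restores the current. Next, I'll give a reloaded plate its usual time in marker solution, then elute for HPLC. If the naproxen has gone, I need to read immediately or add it to the marker solution.

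For Monday, I'll keep the recipe if ferricyanide works. Otherwise, I'll make three conditions in triplicate, each with matched controls: the present recipe, double the deposition cycles, and a 1:1 copolymer with o-phenylenediamine for a tighter film. Buffer already releases template, so I'll drop NaOH and follow extraction at 2, 5, 15 and 30 minutes. I want the shortest wash where release levels off and the control stays mostly blocked to ferricyanide. Buffer-only incubations will show how much of any response is drift.

If gating still fails, I'll use the uptake directly: load, rinse briefly, and oxidize naproxen by DPV in clean buffer, around 0.9–1.0 V versus Ag/AgCl, with an unloaded film for background. Converting the HPLC amount to expected charge first will tell me whether there is enough to see.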